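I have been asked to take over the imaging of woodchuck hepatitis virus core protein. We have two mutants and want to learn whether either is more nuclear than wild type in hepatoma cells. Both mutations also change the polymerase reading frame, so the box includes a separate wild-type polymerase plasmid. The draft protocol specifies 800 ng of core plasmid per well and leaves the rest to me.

My instinct is to supply plenty of polymerase, but with human hepatitis B that tends to hold core in the cytoplasm. I could lose a real nuclear shift. I'll start at 100 ng, under one-fifth of my core plasmid mass. That limit isn't established for woodchuck core, so I'll also try 50 ng and none, topping up with empty vector. Nor can I assume wild type is cytoplasmic, especially early or at low levels. I'll map it first, compare mutants using identical doses, times and antibody, and blot for similar expression.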